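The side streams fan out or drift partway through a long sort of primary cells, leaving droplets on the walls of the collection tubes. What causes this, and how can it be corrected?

The usual cause is clumps or debris building up at the nozzle, which shifts the break-off so that drops are charged incorrectly. Primary cells become stickier over a long sort as dying cells release DNA.

Stop, cap the collection tubes, and run test streams without sample.

- If the streams are still poor, suspect the nozzle. Sonicate it for about a minute if removable, flush the sample line, and check the seal. With the voltage off, clean and dry the deflection plates, since salt spray distorts the field.
- If they fan only with sample, refilter through 35 to 40 µm mesh, dilute to 5 to 10 million cells per mL, and lower the event rate. For stringy samples, add 25 to 50 µg/mL DNase I with magnesium and no EDTA. Large cells may need a 100 or 130 µm nozzle.
- If they stay tight but wander, look for air in the sheath filter, a pressure leak or changing temperature. Purge the filter, check the tank, and allow 30 minutes to stabilise.

After any fix, reset the break-off, repeat the drop delay and re-aim into fresh tubes. Check the purity of the earlier collection before pooling it.

Next time, keep the sample on ice and load it in 30-minute portions, filtering each just before it runs.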